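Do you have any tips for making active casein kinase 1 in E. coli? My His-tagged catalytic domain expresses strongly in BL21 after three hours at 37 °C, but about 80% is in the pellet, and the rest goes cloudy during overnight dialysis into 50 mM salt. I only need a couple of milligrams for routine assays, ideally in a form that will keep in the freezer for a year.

Induce colder and keep the salt up. Grow to an OD600 of 0.6, cool to 18 °C and induce overnight with 0.2 mM IPTG. One or two litres should be plenty.

Purify cold in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP. Low salt probably caused the cloudiness, so replace dialysis with prompt desalting into the same buffer with 300 mM NaCl.

CK1 autophosphorylates in bacteria, so coexpress lambda phosphatase if activity is poor. If solubility remains limiting, try an MBP or SUMO fusion.

Spin, check activity on casein and snap-freeze single-use aliquots at about 1 mg/ml. They should last a year at −80 °C. Dilute into buffer containing 0.1 mg/ml BSA just before use to limit losses on plastic.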